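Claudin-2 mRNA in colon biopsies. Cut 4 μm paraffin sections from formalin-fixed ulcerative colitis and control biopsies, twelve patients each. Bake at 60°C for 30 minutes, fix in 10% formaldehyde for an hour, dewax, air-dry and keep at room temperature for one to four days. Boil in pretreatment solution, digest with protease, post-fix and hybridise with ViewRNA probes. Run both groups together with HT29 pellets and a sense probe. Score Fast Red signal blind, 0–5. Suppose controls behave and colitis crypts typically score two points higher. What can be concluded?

Let's start with what makes the red deposit. Probe pairs bind the transcript, a branched DNA amplifier assembles on them, and alkaline phosphatase converts Fast Red. We are therefore seeing phosphatase activity, which should mark accessible claudin-2 mRNA.

What else could supply it? Gut epithelium and neutrophils have their own alkaline phosphatase, and inflamed tissue might also trap detection reagents. However, fixation, paraffin processing and boiling should destroy most endogenous activity. To add two points, any remaining background would have to be strong and concentrated in colitis crypts. It would then appear with the sense probe on those tissues too. If claudin-2 were not raised, we would expect similar antisense scores in both groups, or extra colour with both probes. Our clean sense control argues firmly against that explanation.

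Could we instead be hiding signal in the control biopsies? The HT29 pellets show that the assay works, but they don't report RNA preservation in each patient's block. We would need consistently worse preservation across the twelve controls, for example because their blocks were much older or fixed differently. Nothing here suggests that, although a housekeeping probe would be useful if the block histories differ. One to four days of dry storage should cost little in fixed sections, and both groups share the same handling and run.

We can conclude that claudin-2 mRNA is more abundant in the crypt epithelium of these ulcerative colitis biopsies than in the controls. Because we scored the crypts in place, extra inflammatory cells in the surrounding tissue do not explain the difference. The scale is ordinal, so two points does not translate into a fold change. The result also leaves open whether protein or permeability rises, and whether the increase is specific to ulcerative colitis or accompanies inflammation and crypt regeneration generally.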